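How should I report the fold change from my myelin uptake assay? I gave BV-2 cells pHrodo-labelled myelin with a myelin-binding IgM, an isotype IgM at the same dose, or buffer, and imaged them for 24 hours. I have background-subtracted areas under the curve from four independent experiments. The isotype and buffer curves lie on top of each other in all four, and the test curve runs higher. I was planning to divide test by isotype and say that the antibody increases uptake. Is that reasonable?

Go ahead and report test over isotype as you planned. Average the replicate wells, calculate the ratio within each experiment, and take its natural logarithm. With four experiments, the 95% confidence interval is the mean log ratio plus or minus 3.18 standard errors. Exponentiate the mean and both limits to return to fold changes.

That ratio becomes misleading when the control IgM itself pulls uptake below the buffer level, as can happen in day-long myelin assays. The denominator shrinks, and even an antibody that does nothing looks stimulatory. Your isotype and buffer curves coincide in every experiment, at the dose and over the period you are analysing. Your denominator therefore represents basal uptake, and dividing by either control will give essentially the same answer. There is nothing to correct and no reason to order another control antibody.

Keep the buffer curve in the figure, and list the ratios to buffer so that readers can see the agreement. If your interval lies above 1, your proposed conclusion is sound.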